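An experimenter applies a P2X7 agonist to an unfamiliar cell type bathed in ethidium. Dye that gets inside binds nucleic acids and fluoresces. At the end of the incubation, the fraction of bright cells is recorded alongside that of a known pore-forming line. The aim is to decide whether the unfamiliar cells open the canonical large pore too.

A cell scores positive once accumulated dye reaches a threshold, Q. With roughly steady influx J after delay d, this happens at t = d + Q/J.

An endpoint counts every cell that crosses in time, so fast and slow entry can give identical fractions. Therefore, film uptake and compare onset times.

Moreover, ethidium is small, so J can be positive without the large pore. That pore passes cations up to roughly 900 Da and should also admit the bulkier TO-PRO-3. Therefore, test both dyes beside the control, and require antagonist-sensitive uptake of each before inferring the pore.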